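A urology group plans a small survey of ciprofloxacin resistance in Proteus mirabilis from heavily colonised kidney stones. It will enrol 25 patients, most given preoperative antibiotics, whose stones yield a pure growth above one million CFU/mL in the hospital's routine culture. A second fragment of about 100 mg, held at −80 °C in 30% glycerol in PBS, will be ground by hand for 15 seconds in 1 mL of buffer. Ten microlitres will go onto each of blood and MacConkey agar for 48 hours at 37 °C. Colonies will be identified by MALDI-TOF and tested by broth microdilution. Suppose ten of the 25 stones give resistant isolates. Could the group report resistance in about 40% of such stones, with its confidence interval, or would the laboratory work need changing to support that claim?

My first concern is that plating so little material would lose organisms. Ten microlitres represents about 1 mg of stone, which could miss a sparse infection, but these stones are selected for heavy, pure growth. The routine count will not transfer exactly to a second fragment, yet even an assumed 100,000 recoverable CFU/mL of homogenate would put 1,000 on each plate. Brief grinding may leave bacteria inside the mineral and freezing will kill some, but Proteus generally stores well in glycerol, and I need an isolate, not an accurate count.

Could preoperative antibiotics suppress susceptible cells on the plate and inflate resistance? The qualifying cultures grew heavily despite the same treatment, and any residual drug is diluted in buffer and then diffuses into the agar. Treatment may have selected resistant strains in the patient, but those really are in the stone. That defines the population being described and is not a laboratory error.

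Swarming could obscure colonies on blood agar, but MacConkey normally restrains it, and pure growth leaves little to be overrun. A resistant minority might escape testing of a few colonies, although the claim concerns resistance in the ordinary sense of a clinical isolate. MALDI-TOF identifies this species reliably, and broth microdilution is the reference method for ciprofloxacin. Because it tests freshly subcultured cells, their earlier life in a biofilm should not distort the result.

What remains is sample size. Ten of 25 gives a Wilson 95% interval of about 23% to 59%, which is wide but honestly expresses what a small survey can show.

I am confident the laboratory work can stand as planned. The group can report ciprofloxacin resistance in 40% (95% CI 23% to 59%) of heavily colonised P. mirabilis stones from these mostly pretreated patients.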